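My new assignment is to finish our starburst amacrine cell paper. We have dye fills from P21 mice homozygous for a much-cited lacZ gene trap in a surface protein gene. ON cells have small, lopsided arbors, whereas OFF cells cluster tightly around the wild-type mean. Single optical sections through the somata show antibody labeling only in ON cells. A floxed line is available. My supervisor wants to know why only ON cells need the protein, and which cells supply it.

Before explaining the selectivity, I have to establish that it exists. The trap leaves the coding exons in place, so splicing around it could give OFF cells all the protein they need. The dramatic ON defect might simply mean that ON cells are more sensitive. Tight OFF measurements would look the same either way.

The essential job is a germline deletion. I will confirm that recombining our floxed allele disrupts the coding sequence early, then mate carrier males with Sox2-Cre females. I will identify deleted offspring and backcross for about five generations to lose Cre and even out the background.

Next comes the heterozygote intercross. Assuming normal survival, 40 pups give me roughly a 90% chance of at least six nulls and six wild types. I will verify protein loss by western blot with a validated antibody. Heterozygotes get their own group, since one copy may be insufficient.

Then I will compare trap and deletion at P21 on the same background, scoring arbor area and layering in both cell types. If OFF cells fail in the deletion, our story changes. If the alleles match throughout, the trap stays. The case for this kind of sparing rests on one gene and on inference from phenotypes, so I will measure correctly spliced transcript and full-length protein myself.

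The staining also needs redoing, because a plane through the soma can miss protein near the dendrites. I will image whole cells at several ages with a tagged allele, or check developmental single-cell sequencing.

To find the source, I will use floxed-over-deletion mice against a deletion heterozygote baseline, avoiding any possible effects of the trap itself. I will delete in starbursts and candidate neighbors separately and together, comparing each with the null, since neighbors can compensate by raising expression.

Until then, the draft will read, "No OFF defect was detected with this allele."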